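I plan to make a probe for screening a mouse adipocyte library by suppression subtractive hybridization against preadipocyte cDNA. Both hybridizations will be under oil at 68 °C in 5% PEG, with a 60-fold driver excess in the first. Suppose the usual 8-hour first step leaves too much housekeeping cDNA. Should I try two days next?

Most people would worry about drying out, but your oil takes care of that.

My concern is that you would push one step much further and change nothing else. Useful output often peaks at a moderate setting, because pushing has side effects. DNA origami kept warm after folding mainly gains clumps, probably because finished structures stick together.

Your side effect is depletion. Only hybrids carrying both adapters amplify exponentially, and they form in the second hybridization from leftover single strands. After two days these are so scarce that annealing has nearly stalled, and mixing the samples won't restart it. Beyond roughly 18 hours at constant PEG, you can lose the probe altogether.

A long first step pays only if you drive the second harder. Hybridize for about 45 hours, combine the samples without denaturing, and raise PEG to 15%, which takes 2.5 µl of 55% stock per 10 µl. Allow another 24 hours. Before labelling, confirm that product forms and that housekeeping cDNA has fallen.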